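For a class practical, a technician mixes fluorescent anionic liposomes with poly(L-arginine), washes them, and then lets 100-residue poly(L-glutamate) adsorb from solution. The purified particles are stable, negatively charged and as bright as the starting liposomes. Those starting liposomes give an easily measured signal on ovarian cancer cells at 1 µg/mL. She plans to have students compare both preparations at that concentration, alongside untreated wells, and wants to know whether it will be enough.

**When does this polymer weaken cell association?**

Dense end-grafting can shield a liposome, reducing association about tenfold despite similar charge. This is polymer-dependent, as anchored hyaluronan can boost uptake in CD44-rich liver cancer cells.

**Does that concern apply here?**

No. Her chains are adsorbed onto a polycation, an arrangement expected to increase association roughly tenfold.

**How should she proceed?**

She should keep 1 µg/mL, subtract untreated readings, and divide coated signal by bare signal. Both tenfold estimates come from one ovarian line, so her planned control will establish the actual gain.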